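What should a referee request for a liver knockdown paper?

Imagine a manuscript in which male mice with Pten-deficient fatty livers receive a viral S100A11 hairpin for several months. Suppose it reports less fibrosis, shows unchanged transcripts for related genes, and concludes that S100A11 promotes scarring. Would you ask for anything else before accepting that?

Request S100A10 and S100A11 westerns from treated and control livers. Within a month, this treatment depletes some S100A10 protein while sparing its mRNA, probably post-transcriptionally, whether through a delayed response or off-target action. Silencing S100A10 reduces diet-induced fibrosis, so the benefit could be shared between the proteins or belong wholly to S100A11.

If S100A10 is down, ask for another hairpin, then restoration if needed. Labs disagree about S100A10, notably on steatosis, so persistent loss also warrants knocking it down alone in their model. Until then, have them credit the treatment only.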